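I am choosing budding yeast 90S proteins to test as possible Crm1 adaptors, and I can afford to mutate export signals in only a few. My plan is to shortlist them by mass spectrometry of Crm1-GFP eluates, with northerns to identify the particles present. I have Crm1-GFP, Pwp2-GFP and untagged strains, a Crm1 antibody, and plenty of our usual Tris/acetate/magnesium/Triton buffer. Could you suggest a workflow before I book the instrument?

Your shortlist depends most on changing that buffer. It is fine for ordinary assembly factors, but it can yield Crm1 with no pre-ribosomes attached, including the 35S-containing particles you want.

1. Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. Follow the full recipe, since a detergent swap may be insufficient. No added Ran is required.

2. Do the RNA work first. Chill growing cultures for five minutes with 0.1 mg/ml cycloheximide. Lyse in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide, then clear.

3. To 15 A260 units in 250 µl, add 500 µl phosphate buffer containing RNase inhibitor and 0.3% NP-40 Alternative, giving 0.2% final. Run another portion in your usual buffer, because the evidence for the difference is limited and qualitative.

4. Incubate with 25 µl anti-GFP beads for two hours at 4°C. Wash four times in phosphate buffer with 0.2% NP-40, keeping the comparison sample in its own buffer. Check bait on one fifth and extract RNA from the remainder.

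5. Look for 35S, 27S, 20S and 25S enrichment with Crm1 over untagged cells. Pwp2 in phosphate buffer should give 35S and 23S without 20S, 27S or 25S. If Crm1 lacks its known pre-40S and pre-60S cargoes, postpone the booking.

6. For proteins, lyse directly in phosphate buffer with 0.5% NP-40. Add 1.5 volumes of detergent-free buffer to reach 0.2%, then bind and wash as above. Submit untagged samples too.

7. Confirm the association by purifying Pwp2 from 80–90S sucrose gradient fractions and blotting for Crm1, with light fractions as the control. Keep magnesium in the gradient, since recovery in EDTA does not establish that particles are intact.

Then choose among reproducibly enriched 90S proteins, remembering that copurification alone does not show direct contact with Crm1.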